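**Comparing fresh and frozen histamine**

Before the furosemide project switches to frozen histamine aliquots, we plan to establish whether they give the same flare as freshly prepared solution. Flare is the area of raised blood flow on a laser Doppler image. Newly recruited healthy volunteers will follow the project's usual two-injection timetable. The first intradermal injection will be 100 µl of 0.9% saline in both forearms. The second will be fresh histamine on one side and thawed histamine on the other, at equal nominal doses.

A first injection confuses a comparison when it adds more flare on one side. That happens with 1 mg intradermal furosemide, which in healthy forearms roughly doubles saline's flare without itch or swelling. Experience varies between laboratories, so anyone using that pretreatment should image it alone against saline. In this procedure both arms start with identical saline, and only the histamine differs. The standard paired design is right.

1. Decide beforehand how large a difference in area would be acceptable. Showing that two preparations are interchangeable requires a margin, and the number of volunteers should be chosen to suit it.
2. Randomise which arm receives the thawed solution and code the syringes. This prevents side or operator expectations from favouring either preparation.
3. Let the volunteer rest in a room at a steady temperature, and mark mirrored sites. Skin blood flow varies with activity, warmth and position along the arm.
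4. Scan 25 cm² around each mark before any injection, so that each site has its own baseline.
5. Give the saline and then the histamine, keeping depth, volume and interval the same on both sides. Saline raises a small flare, and consistent technique keeps that contribution balanced.
6. Scan each minute for ten minutes after histamine, with fixed distance and settings, so that the images are comparable.
7. Set the threshold at each site's baseline pixel mean plus two standard deviations. Take the largest contiguous area above it around the injection, which excludes scattered noisy pixels.
8. Calculate thawed minus fresh for each volunteer, then the mean and its confidence interval. Pairing removes much of the variation between people.
9. Adopt the frozen aliquots if the whole interval lies within your margin. Otherwise, continue preparing histamine fresh.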